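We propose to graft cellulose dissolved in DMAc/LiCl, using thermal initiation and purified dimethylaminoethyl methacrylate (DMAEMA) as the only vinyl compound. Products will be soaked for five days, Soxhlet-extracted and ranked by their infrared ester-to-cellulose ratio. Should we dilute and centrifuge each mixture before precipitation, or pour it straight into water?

Leftover monomer is the obvious objection, but your lengthy washing answers it. I paused longer over crediting grafts with a band that any ester produces. A shared signal overstates its target whenever another contributor survives the cleanup.

That happens in recipes containing a divinyl crosslinker. They can form insoluble polymer particles, about 30 µm across, which become encased in cellulose and supply most of the apparent grafting. Such mixtures need fivefold dilution with DMAc/LiCl, centrifugation and filtration before they meet water.

Your recipe, however, has nothing to tie the chains into a network. Ungrafted polymer stays dissolved, so a centrifuge would leave it where it is, and removing it is the job of your extraction. Pour the mixtures straight into water, wash as proposed, and report the ratios as a relative index.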